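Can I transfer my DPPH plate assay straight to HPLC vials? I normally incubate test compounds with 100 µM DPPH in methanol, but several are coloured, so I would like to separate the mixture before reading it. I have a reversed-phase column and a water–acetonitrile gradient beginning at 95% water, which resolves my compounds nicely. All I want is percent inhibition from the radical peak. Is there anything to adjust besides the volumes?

Yes, you will probably need around 25 times as much DPPH. In a well, the radical is read where it reacted. In your method, it must first survive a watery separation, which turns part of it into reduced DPPH-H. This can swallow a 100 µM sample entirely, and sometimes even a 1 mM one, with no antioxidant present.

Find your working level like this:

1. Use acid-free eluents, since acid adds peaks and impairs resolution of the two DPPH forms.
2. Prepare plain methanolic DPPH from 0.5 to 3 mM in 0.5 mM increments. Run each exactly as you will run samples, including the injection volume.
3. Measure the radical at 517 nm and DPPH-H at 330 nm. The latter comes off first and lacks the 517 nm band.
4. Graph radical area over DPPH-H area against concentration. Where the curve is still rising, losses in the system dominate. Pick a concentration beyond the bend, after making sure the flattening is not detector saturation.

That choice matters more than anything else. A bend near 2 mM and a working level of 2.5 mM are reasonable first guesses, but they have little support across different columns. Make your own graph, and redo it whenever the column, gradient or injection volume changes.

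Then raise your compounds to match. Mixing 500 µL of 3 mM DPPH with 100 µL of 3 mM compound gives 2.5 and 0.5 mM. Potent scavengers will use up most of the radical in 50 minutes, so dilute them for dose–response work. Using 517 nm areas, calculate 100 × (control − sample)/control.

Include something inactive, such as flavone, whose peak and the radical's should both survive mixing unchanged. Try a less aqueous start too, if you can. Lastly, a calibration line that reaches zero area at a positive concentration signals loss, whatever its R². For absolute inhibition, use concentrations read from that line, without extrapolating.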